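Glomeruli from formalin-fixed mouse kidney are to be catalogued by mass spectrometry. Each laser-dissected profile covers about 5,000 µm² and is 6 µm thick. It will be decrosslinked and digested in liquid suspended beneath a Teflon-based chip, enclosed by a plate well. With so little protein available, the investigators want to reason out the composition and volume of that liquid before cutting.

Start from a rough balance: detected material = released material × fraction escaping adsorption × downstream efficiency.

An additive pays only if its gains outweigh its costs. Plastic walls make the middle term small, which explains the customary dodecyl maltoside (DDM). On a small Teflon contact patch, that term is probably already near one. Little benefit remains, while costs persist, including lower surface tension and others not yet explained. Expect identifications to peak at zero DDM and decline with dose, even if it is added after heating.

Next, an exposed drop loses about 0.13 µL per minute, so 2 µL would soon dry. Use 13 µL of detergent-free 25 mM triethylammonium bicarbonate, an empirically chosen strength.

Finally, release requires heat and enzyme. Suspend the drop over a prechilled plate, give it 40 minutes on an open 90 °C block, and cool for five minutes. Digest it hanging with 2.5 µL of trypsin/Lys-C (10 ng/µL) for an hour at 37 °C.

This argument is no proof, and laboratories disagree. Test zero against 0.02% DDM on five or more matched glomeruli apiece, searched separately.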